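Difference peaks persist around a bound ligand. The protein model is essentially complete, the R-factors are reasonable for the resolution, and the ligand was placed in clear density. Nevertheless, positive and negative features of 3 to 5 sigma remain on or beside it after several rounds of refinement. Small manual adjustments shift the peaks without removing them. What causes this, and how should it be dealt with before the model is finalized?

Peaks that move but survive adjustment usually mean that the ligand's description is wrong, most often its occupancy, then its conformation, restraints or chemical identity. Calculate an omit map, adding a polder map for weak regions, and let the pattern of peaks guide you.

Negative density over the whole ligand, with B-factors well above those of its neighbours, indicates partial occupancy. Refine one group occupancy, starting near 0.7. Positive peaks alongside may be waters or side chains from the unbound state, which should take the complementary occupancy.

Paired positive and negative peaks around one group suggest a flip or second conformation. Try the flip first, then two conformers with linked occupancies. If the atoms fit by hand but refinement pulls them away, suspect the restraints. Regenerate them from SMILES with AceDRG or Grade2, checking chirality, planarity and any covalent link.

A peak on a single atom, or a bond length away, raises the question of identity. Check the stock by LC-MS and NMR for an isomer or breakdown product, and consider whether a buffer component shares the site. An anomalous map can locate sulfur and heavier atoms. Negative density confined to bromine, iodine or a nitro group suggests radiation damage, so compare early and late images and use the earliest complete set. In a quinoline N-oxide, even from a pure stock, the oxygen can migrate to the adjacent carbon, possibly during X-ray exposure. If the omit map puts it there and a flip is ruled out, refine and deposit the 2-quinolone with its own restraints, stating which compound you added.

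Test one change at a time from the same starting model. Judge it by the local map, B-factors and contacts, because R-free will barely respond. If the result stays ambiguous, compare with an apo dataset or collect again at higher ligand concentration and lower dose.

Before finalizing, look at the peak list for the whole map. Isolated 3 sigma features are expected, whereas those near 5 sigma deserve an explanation. If no sensible model removes them, keep the simplest one the data support and note the residual density in the deposition, without filling it with doubtful waters.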